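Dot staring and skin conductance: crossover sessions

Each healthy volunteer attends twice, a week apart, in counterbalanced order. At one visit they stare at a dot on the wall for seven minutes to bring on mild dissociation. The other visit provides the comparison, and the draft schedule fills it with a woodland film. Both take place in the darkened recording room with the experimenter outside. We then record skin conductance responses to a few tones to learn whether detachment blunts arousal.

1. Replace the film with a neutral factual article, to be read until you call time. Watching scenery alone in low light can itself produce depersonalization/derealization (DPDR) in average and high dissociators. A crossover removes stable differences between people, but if both visits cause detachment, subtracting them also removes part of your effect.

2. Keep the room, lighting, and seven minutes identical, so that only the activity differs.

3. Collect trait dissociation on a day without testing, so that neither session colors the answers.

4. Obtain separate DPDR and absorption ratings before the activity, after it, and after the tones. Readers can become absorbed without feeling unreal, and a total score blurs that distinction.

5. Start the tones immediately, since the state may fade within about ten minutes.

6. Fit activity × time × trait with repeated measures, and inspect the reading visit's own change at low, average, and high trait scores. Reading has had little testing as a control. If it raises DPDR here, similar conductance across visits cannot show that detachment leaves arousal untouched.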